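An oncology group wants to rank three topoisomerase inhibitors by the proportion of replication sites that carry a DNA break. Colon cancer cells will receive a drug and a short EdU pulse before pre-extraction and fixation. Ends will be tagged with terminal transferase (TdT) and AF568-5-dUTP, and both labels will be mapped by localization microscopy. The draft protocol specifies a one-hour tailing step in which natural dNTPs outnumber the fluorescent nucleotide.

**1. Why might the draft blur the ranking?**

Broken sites will score as intact whenever their tails lack dye. This probably happens because TdT incorporates natural nucleotides much more readily. The proportions then fall by an unknown amount, making drugs harder to distinguish.

**2. What should replace it?**

Above all, supply more dye than competitor and allow much longer. Incubate each coverslip for 12 hours at 37 °C, in humid darkness, with 100 µL of buffer containing 50 µM dye-dUTP, 10 µM total dNTPs and about 4 µL of kit TdT. Perform the EdU click reaction after three PBS washes and a 30-minute block. These values are provisional, so adjust dNTPs and duration on identically treated cells until net counts plateau while no-TdT background remains low.

**3. How should the drugs then be compared?**

Calculate the fraction of EdU clusters overlapping an end label. Correct for crowding by dividing by the mean fraction from about 20 random placements within each nucleus. Compare against untreated cells, whose replication sites already exceed chance, and confirm breakage with Ku or MRE11.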